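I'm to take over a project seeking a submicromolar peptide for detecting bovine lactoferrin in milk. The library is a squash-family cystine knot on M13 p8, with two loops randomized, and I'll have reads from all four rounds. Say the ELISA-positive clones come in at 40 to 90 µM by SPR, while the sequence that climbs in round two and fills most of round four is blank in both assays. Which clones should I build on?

My instinct is to keep only the positives, but 40 µM is far from the goal. In cystine-knot selections on p8, an early, dominant clone can bind below the reach of both assays and still mature well. That has been seen just once, with a different knot and target, so I'll let a direct test decide here.

I'll pan equal inputs of this clone and unmodified scaffold phage once, with and without lactoferrin, and titer without amplifying. It stays only if its recovery needs lactoferrin and beats the scaffold's.

If it stays, it and the 40 µM clone get identical treatment. I'll scan every non-cysteine position with NNK, select, and see which residues gain or lose. Using that map, I'll fully randomize each untouched loop in its own p8 library and softly randomize the original loops in another. Only after panning those will I move about ten leaders to monovalent p3, keeping any with ELISA signals over twice the BSA background for further diversification and panning.

I'll budget for two lineages and pick between them by SPR on their folded synthetic descendants.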